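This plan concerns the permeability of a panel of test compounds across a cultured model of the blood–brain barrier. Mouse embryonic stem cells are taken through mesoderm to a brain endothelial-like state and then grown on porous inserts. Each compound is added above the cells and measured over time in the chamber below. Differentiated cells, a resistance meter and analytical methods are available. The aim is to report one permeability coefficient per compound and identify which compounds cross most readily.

**Timing.** The primary analysis will include only monolayers whose resistance has levelled off. These cells typically stand near 140 Ω·cm² three days after seeding, reach 350–400 at one week and stay close to that for several days. Borrowing the 48-hour schedule of human iPSC models would risk measuring leakage, which raises coefficients and blurs differences. Transport is therefore reserved for day 7 or 8, adjustable within days 5–10, with sample analysis to follow.

**Coating.** Twelve-well PET inserts with 1 µm pores receive collagen IV at 80 µg/mL plus fibronectin at 20 µg/mL. Although brain endothelium secretes laminin-511, this mixture supports roughly double the resistance.

**Culture.** Strained cells are plated on day 0 at 1 × 10⁶/cm² in mouse brain endothelial medium containing 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid. Beneath them goes a 1:1 mixture of endothelial and astrocyte-conditioned media with bFGF, retinoic acid and 1.4 µM hydrocortisone, plus 10 µM Y-27632 at plating. Medium is replaced every day. Retinoic acid stays in throughout, since the barrier remains weak without it.

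**Eligibility.** Each daily resistance reading is blank-subtracted and multiplied by membrane area. An insert qualifies at 300 Ω·cm² or more on the plateau. No batch is rejected for low values on days 2–3.

**Calculation.** Papp equals the receiver accumulation rate divided by the product of area and donor concentration. The cell layer's coefficient follows from 1/Pe = 1/Papp − 1/Pblank, where Pblank describes a cell-free filter. Sodium fluorescein should give about 2 × 10⁻⁵ cm/min. Each compound is compared with a non-transported control of similar size.

**Limitations.** The cutoff comes from antibody work and must be verified with those controls for smaller compounds. The schedule has support from only a single line, so a pilot time course, also including laminin-211, comes first. Rankings will require confirmation in vivo.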